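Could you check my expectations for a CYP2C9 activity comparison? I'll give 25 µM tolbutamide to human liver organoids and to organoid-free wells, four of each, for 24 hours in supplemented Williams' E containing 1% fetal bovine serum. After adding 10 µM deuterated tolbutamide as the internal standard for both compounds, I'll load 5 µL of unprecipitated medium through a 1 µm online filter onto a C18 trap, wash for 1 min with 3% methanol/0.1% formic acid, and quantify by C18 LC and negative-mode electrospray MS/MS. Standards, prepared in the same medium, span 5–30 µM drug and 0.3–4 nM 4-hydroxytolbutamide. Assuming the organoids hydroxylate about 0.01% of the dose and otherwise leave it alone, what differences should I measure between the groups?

I make 0.01% of 25 µM to be 2.5 nM 4-hydroxytolbutamide, inside your calibration range, or about 12.5 fmol per injection, which is reasonable for sensitive MS/MS.

The detector responds to a mass transition at a retention time, so what could mimic that with ten thousand times more parent present? Parent oxidized in the source would appear at the parent's retention time, and C18 should separate it from the more polar metabolite. A hydroxylated impurity at 0.01% of the stock would match your signal, but I have no particular reason to expect that much, and the organoid-free wells would reveal it. Without enzyme activity, both groups would show the same background.

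Could the signal be hidden? Deuterated parent will not track the metabolite's trapping or ion suppression exactly. However, 1% serum contributes little protein, the weak acidic wash should retain both compounds while removing salts, and standards in the same medium share those effects.

I would expect about 2.5 nM metabolite with organoids, perhaps slightly less from cellular retention, and little or none in organoid-free wells, probably below your 0.3 nM lowest standard. Tolbutamide should read about 25 µM in both, because a 2.5 nM loss is far below assay precision. Metabolite formation is your measure of activity.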